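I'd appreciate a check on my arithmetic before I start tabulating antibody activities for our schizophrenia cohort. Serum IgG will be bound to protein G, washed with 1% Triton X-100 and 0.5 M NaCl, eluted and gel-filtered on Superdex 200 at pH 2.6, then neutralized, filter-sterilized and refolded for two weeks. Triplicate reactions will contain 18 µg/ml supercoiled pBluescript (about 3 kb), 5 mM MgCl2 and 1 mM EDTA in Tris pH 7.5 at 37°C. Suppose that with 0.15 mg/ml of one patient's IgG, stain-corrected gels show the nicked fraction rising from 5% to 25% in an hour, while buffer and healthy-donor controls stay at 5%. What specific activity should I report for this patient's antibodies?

I'll start with the units. A 3 kb plasmid is about 2 MDa, so 18 µg/ml is 9.2 nM, and nicking 20% converts about 1.8 nM per hour. IgG at 0.15 mg/ml is 1 µM.

If that rate proved misleading despite clean controls, I'd suspect a serum DNase carried through from this patient alone. Roughly a part per million of an efficient nuclease could do it, invisibly on a protein gel. But serum DNase I starts at only roughly that abundance relative to IgG, so an appreciable share would have to survive purification. Protein G and the detergent and salt washes should remove most of it. Gel filtration at pH 2.6 then dissociates immune complexes and separates a roughly 35 kDa enzyme from 150 kDa IgG. With healthy preparations also inactive, I think carryover is unlikely. Activity tracking the IgG peak across fractions would strengthen the attribution.

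I also wonder about substrate depletion, since a second nick in an open circle goes uncounted. A first-order correction gives ln(95/75) = 0.24 per hour, or 2.2 nM per hour. That is about 18% higher, so it matters mainly for consistency across more active patients.

I'd report about 12 pmol of plasmid nicked per hour per mg IgG, equivalent to 24 µg DNA per hour per mg, or 3 × 10⁻⁵ per minute per IgG molecule. The depletion-corrected value is about 15 pmol per hour per mg. I'd label it the apparent specific activity of total IgG under these conditions, since the catalytic fraction and substrate saturation are unknown.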